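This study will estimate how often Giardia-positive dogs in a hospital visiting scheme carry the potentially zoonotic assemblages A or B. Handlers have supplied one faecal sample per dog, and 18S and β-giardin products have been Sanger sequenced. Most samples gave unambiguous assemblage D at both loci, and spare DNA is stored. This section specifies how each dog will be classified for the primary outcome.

Scoring two matching D sequences as negative is the natural first choice, but it would undercount carriers. Genotyping PCRs can favour different assemblages, and both of ours often miss co-infecting B while producing clean traces.

We will therefore add glutamate dehydrogenase for every dog and check the panel against known DNA mixtures. Reliable A or B at any locus will count as positive. "None detected" will require successful assays capable of revealing both in mixtures. All other dogs will be undetermined, and their number will accompany the frequency, which we will report as a minimum.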